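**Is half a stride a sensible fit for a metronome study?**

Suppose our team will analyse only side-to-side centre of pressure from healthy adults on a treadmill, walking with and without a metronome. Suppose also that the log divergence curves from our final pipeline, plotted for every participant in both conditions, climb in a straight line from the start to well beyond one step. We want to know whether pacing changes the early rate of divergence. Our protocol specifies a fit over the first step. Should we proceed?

**Best answer**

Yes. Your window lies within a straight rise in every trial, which is what it needs to do.

Fixed windows cause trouble when they are shared between signals, or borrowed from another kind of signal, without anyone looking at the curves. In healthy adults' treadmill force-plate data, the quick climb lasts something like 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side centre of pressure, and longer in the fore-aft direction. A one-stride line then crosses the bend in the first and ends before it in the others, so the slopes describe different things.

You have one signal, and your plots answer the question of where the window falls. Because the line stays straight past one step, moving the endpoint a little will hardly alter its slope. Fitting across 10–90% of the maximum is useful when you want to span rises of different durations, but you only want the early rate, and I would not count on gaining reliability by switching.

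The procedure is the ordinary one:

1. Keep the processing that produced those plots, including the stride count, resampling, embedding dimension and rule for choosing the delay.
2. For each trial, take the mean log distance between neighbouring trajectories at each lag, and express the lags in strides.
3. Select lags from 0 to 0.5 stride. At 200 points per stride, these are lags 0 to 100.
4. Fit a least-squares line. Its slope is the short-term exponent, in log units per stride.
5. Subtract each participant's unpaced exponent from their paced exponent, and analyse those paired differences.
6. State the window and processing in your methods, and include representative curves with the fitted lines so readers can see where they lie.

Go ahead with the one-step fit in both conditions, as your protocol specifies.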